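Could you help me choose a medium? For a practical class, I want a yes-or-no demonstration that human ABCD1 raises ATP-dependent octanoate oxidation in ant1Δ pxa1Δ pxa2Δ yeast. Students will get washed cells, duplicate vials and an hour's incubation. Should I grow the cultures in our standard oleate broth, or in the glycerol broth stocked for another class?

Whenever a medium supplies a transporter's substrate, I ask whether two demands will fall on one limited capacity. Extra copies of the cystine transporter SLC7A11, for instance, underperform, probably because other transporters want the same escort protein. In your assay, oleoyl-CoA from oleate apparently outcompetes ATP at ABCD2 and ABCD3, which therefore need ethanol-grown cells.

To hide the signal, however, the rival must engage the transporter well. You have ABCD1, which prefers longer chains and is known to raise oxidation roughly threefold or more after oleate culture. Use your standard oleate broth overnight at 28°C, and give each group empty-vector cells from the same medium for comparison.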